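In awake mouse auditory cortex, strong halorhodopsin silencing of interneurons can abolish sound responses and leave activity lastingly bursty. Calibrating up to full power may therefore compromise everything recorded afterward. Interleaving cannot reveal this, because light-on and light-off trials share the altered state.

The evidence is one lab's unquantified observation with virally expressed eNpHR3.0 in acute recordings, and no harmful dose is established. Loss of inhibition is a possible cause, but so is tissue injury or deterioration, since damaged preparations can burst without optogenetics.

Results differ between labs, and the opsin and expression method may matter. With transgenic archaerhodopsin, much brighter light than in the recipe below can raise sound-evoked firing moderately and need not cause epileptiform activity, although this does not establish that cortical state is unchanged afterward or that near-complete silencing is safe. Brightness does not equal silencing strength, so judge suppression by its effect on firing.

In any system, a calibration that lastingly changes the tissue also changes the later controls. Recording a baseline and titrating upward take only minutes, so do both by default with other opsins and areas too. This recipe is workable for halorhodopsin:

1. Record spontaneous activity and reference sound responses before any light.
2. In each animal, give brief light pulses without sound, starting dim. Use the lowest intensity that visibly raises spontaneous firing. At 595 nm, 1–3 mW/mm² at the brain surface can suffice.
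3. Accept experiments in which light raises spontaneous firing by 25–100%, and match this increase when comparing interneuron types. This is a working range, not a proven safety limit.
4. Interleave trials, illuminating from 500 ms before sound onset until 300 ms after its offset. Subtract baseline firing measured over the 200 ms before the sound.

Check your own preparation by comparing light-off firing, burstiness and evoked responses with the pre-light baseline, after calibration and at the session's end. If they shift persistently, exclude the later data and first try less light in an unexposed animal. Opsin-free and time-matched unlit controls help separate opsin effects from light damage and deterioration.

The ordinary interleaved comparison remains usable with bright light when sound responses persist during illumination and light-off activity and responses still match the baseline. A full power series is also fine at the end of a terminal experiment, as is maximal light for measuring opsin efficacy in slices with synaptic transmission blocked.

Weak suppression can miss real effects. If a null result follows gentle light and cortical state is intact, raise the power stepwise, rechecking each time. If it follows unchecked strong light, treat it as unresolved and repeat gently in unexposed animals before adding power.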